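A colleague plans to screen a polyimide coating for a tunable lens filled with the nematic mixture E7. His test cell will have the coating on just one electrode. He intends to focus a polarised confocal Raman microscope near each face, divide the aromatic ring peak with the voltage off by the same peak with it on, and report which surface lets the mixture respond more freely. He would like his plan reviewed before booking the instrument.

Taking a single peak's off/on ratio is customary, but it mixes molecular rotation with any change in light collection. In 5CB between rubbed PMMA and bare ITO, the collection change creates a large apparent difference between depths, most of which disappears on dividing by 5CB's 625 cm⁻¹ band. Whether E7 on polyimide behaves likewise is not established, so he should start from that correction and measure how much it matters.

He first needs E7's own reference band, one whose intensity stays constant as he rotates the polarisation in the cell plane. That test leaves tilt sensitivity open, so he should also confirm that its depth-integrated signal does not change proportionally much more on switching than that of a fixed, polarisation-insensitive marker.

Calling the reference N and the ring peak S, he should calculate N_off/N_on at each resolved depth. If it is the same throughout, his raw comparison stands. If it varies, he must use R = (S_off/N_off)/(S_on/N_on).

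I would approve the booking with this addition, and rank the surfaces only on a gap in R that exceeds the scatter between repeats.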